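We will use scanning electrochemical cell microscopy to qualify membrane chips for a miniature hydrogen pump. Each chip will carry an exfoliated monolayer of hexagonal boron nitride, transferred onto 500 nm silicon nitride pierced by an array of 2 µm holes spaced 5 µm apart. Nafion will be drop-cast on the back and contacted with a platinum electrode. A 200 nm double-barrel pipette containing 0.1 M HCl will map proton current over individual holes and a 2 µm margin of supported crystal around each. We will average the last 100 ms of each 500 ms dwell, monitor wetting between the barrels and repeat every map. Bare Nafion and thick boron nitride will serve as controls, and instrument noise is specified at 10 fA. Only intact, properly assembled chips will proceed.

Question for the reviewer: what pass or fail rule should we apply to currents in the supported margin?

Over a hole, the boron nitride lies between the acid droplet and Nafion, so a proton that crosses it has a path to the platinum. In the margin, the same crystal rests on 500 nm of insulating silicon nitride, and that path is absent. That rules out a route straight down, but could protons reach the Nafion sideways on an undamaged chip? They can cross the monolayer wherever the droplet lands, so all they need is a wet channel underneath. An ordinary wrinkle running to a hole could provide one by taking up water from the Nafion. With holes only a few micrometres apart, it might lead to one outside the scan. Such a current would persist through the dwell and recur in the repeat map, just as a leak would, so the current alone cannot safely condemn the chip.

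I recommend judging it against topography. Pass the margin if its wetted, flat areas match the thick boron nitride background and any excess is confined to the rim or to wrinkles connected to a hole. Establish that connection by atomic force microscopy, including the adjacent holes, whenever a repeatable signal appears beyond the rim. Fail the chip for broad conducting patches or repeatable spots that no connected wrinkle explains.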